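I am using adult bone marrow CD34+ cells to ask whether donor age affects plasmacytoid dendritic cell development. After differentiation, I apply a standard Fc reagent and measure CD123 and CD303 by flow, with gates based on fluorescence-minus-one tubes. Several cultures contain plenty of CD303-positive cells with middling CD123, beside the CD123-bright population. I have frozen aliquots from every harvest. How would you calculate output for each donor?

Restain your aliquots using purified human IgG plus a commercial Fc blocker before calculating anything. Try 2.5 µL of each in 50 µL for 15 minutes at room temperature, then add antibodies directly.

Your middling population may be binding CD303 antibody nonspecifically, probably through CD64. Standard blocking can miss this, and minus-one tubes never contain the responsible antibody. The combination should remove most false signal while bright cells stay positive. Base output on those bright, positive cells. Support comes only from limited cord blood work, so confirm the effect in marrow beside your existing preparation.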